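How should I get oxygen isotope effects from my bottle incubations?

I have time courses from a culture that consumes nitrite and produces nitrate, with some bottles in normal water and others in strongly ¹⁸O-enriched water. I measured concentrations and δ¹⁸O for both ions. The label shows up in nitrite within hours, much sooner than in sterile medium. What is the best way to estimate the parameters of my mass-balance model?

Most people fit both waters at once, but that can hide biased parameters behind convincing curves. Your cells rapidly swap oxygen between nitrite and water, and whatever swapping the model misses can masquerade as label-dependent fractionation.

Evidence for this drift is limited and its cause unconfirmed, so test your own culture. Set up triplicates in about four waters spanning natural abundance to +110‰. Give each bottle its own fit and regress every parameter on water δ¹⁸O, even the lumped nitrate effect, ⅔εoxidation + ⅓εwater. Without trends, you can pool. With them, carry the spread forward as model uncertainty.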